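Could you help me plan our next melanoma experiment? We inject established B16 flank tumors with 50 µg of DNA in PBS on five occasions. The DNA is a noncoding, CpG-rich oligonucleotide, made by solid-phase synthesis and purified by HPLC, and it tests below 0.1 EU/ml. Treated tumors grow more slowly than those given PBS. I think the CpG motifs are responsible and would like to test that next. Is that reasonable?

Yes, go straight to testing the motifs. I would hesitate if you were injecting plasmid grown in bacteria. Such preparations can carry immunostimulants that survive an endotoxin-free kit and escape the Limulus assay, so they deserve Triton X-114 extraction before anyone credits the sequence. Your DNA was made chemically. It never passed through a bacterial lysate, so that source of contamination is absent and you can use it as supplied.

1. Order a control oligonucleotide with each CpG reversed to GpC, keeping the length, backbone chemistry, and purification the same.
2. Randomize mice with similar starting tumors to PBS, the control, or your original oligonucleotide, using the same schedule and injection volume and equal DNA doses.
3. Measure tumors blind to treatment, and compare whole growth curves with a model that accounts for repeated measurements.
4. If the control is clearly weaker, repeat in TLR9-deficient and matched wild-type hosts.

Losing the effect with both the motif change and the receptor knockout would support your interpretation.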